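How can many cells respond while their average stands still? Near an antibiotic's inhibitory dose, some susceptible bacteria shift their light-scattering spectra one way and others shift the reverse way. Averaged together, they can pass for resistant.

Neurons can hide a response too. Depleting an inhibitor activates certain enzymes near the membrane, but whole-cell extracts barely show it, probably because unaffected enzyme dilutes the signal. Each summary merges parts that disagree.

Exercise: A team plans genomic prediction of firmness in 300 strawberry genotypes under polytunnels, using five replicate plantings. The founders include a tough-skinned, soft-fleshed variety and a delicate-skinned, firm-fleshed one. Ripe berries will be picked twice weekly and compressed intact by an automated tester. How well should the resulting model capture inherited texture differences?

Solution: This reading also merges parts that can disagree, inviting the same loss. Opposite effects on skin and flesh resemble the diverging bacteria, and an unaffected tissue resembles the idle enzyme. The model may predict poorly, making genetics seem less important than it is. Blending remains a hypothesis here, and cannot tell us the size of the loss.

What is known, from limited evidence, is that separate nine-point hand scores of skin and flesh can substantially outperform compression. Jointly trained assessors should score three berries per plot on picking day, after the tester. Adjust for date and assessor, and treat both scores as primary until compression matches their heritability and cross-validated accuracy.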